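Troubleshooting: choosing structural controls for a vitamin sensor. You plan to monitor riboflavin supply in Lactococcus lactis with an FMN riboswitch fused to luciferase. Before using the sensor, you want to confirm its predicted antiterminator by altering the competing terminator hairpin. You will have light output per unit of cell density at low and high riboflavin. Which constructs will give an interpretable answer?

Risk: Exchanging several bases with their partners across a terminator stem can spoil termination while preserving complementarity and GC content. A construct meant to be dark then stays lit. This occurs with Bacillus subtilis yxjA on a reporter plasmid in E. coli. Check for it here, without assuming the same number of exchanges is tolerated.

Prevention: Find the terminator pairs whose 5′ bases also belong to the antiterminator. From each end separately, exchange one, then two, then three. Assay these beside the parent at both riboflavin levels, extending the series only if switching persists.

If a mutant stays lit: Remove the aptamer and upstream antiterminator strand identically from mutant and parent. Include blank and no-terminator controls, and confirm that the shortened parent is dim. Extra light beyond replicate scatter shows a leaky terminator, though not why it leaks. Use fewer exchanges or the opposite end. If both are equally dim, look for unintended pairing with the deleted region and redesign.

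When to stop: Adopt the least altered construct that stays dark at both levels.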